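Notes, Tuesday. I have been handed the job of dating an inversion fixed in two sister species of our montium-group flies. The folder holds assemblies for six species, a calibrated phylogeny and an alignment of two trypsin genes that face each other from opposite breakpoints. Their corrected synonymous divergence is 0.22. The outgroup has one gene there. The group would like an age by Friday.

Copies like these arise either when staggered breaks are repaired during inversion or when an inversion splits an older tandem pair and flips one member. With T = K/(2r) and a neutral rate of 0.011 per site per million years, I get 10 million years, but that dates the duplication.

I am tempted to prefer the single event. However, breaks between duplicates are too common for that argument, and the outgroup may simply have branched off before the gene doubled.

So I will start with the phylogeny. The inversion belongs between the sisters' split from each other and their split from the nearest noncarrier, although ancestral polymorphism could push it earlier. Then I will align both ends against the uninverted region. Shared intergenic DNA and truncated genes would favor staggered breaks, whereas two whole trypsins would send me looking for adjacent copies in the closer noncarriers.

On Friday I will report the interval. Ten million years remains an approximate ceiling, assuming no later gene conversion, unless both structure and interval support a simultaneous origin.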